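# The 1 ms decay in confocal FCS of EGFP-tagged β2-adrenergic receptor reflects intracellular diffusion

In confocal fluorescence correlation spectroscopy (FCS) at the plasma membrane, EGFP-tagged β2-adrenergic receptor gives decays near 1 ms and 100 ms. The faster one is too quick for lateral receptor diffusion, so it is natural to call it blinking. Instead, it comes from fluorescent material diffusing inside the cell. It makes up a fifth to a third of the diffusion amplitude, grows when the focus moves toward the cytoplasm, and slows when the pinhole is widened.

The component appears even though blots show β2 receptor in the membrane fraction and no detectable free EGFP. Intact receptor on internal membranes, such as transport vesicles, is a likely but unproven source, and soluble fluorescent material remains possible.

Expect it with transient expression in CHO-K1 or HEK293T cells, with EGFP at the N terminus or in the third intracellular loop, and at basal and apical membranes. Its share falls below a tenth with a SNAP tag and a membrane-impermeant dye, but stays large with Me-Tet-ATTO488 clicked to an extracellular loop. The α2A-adrenergic receptor shows a similar component. Don't assume that other proteins, other tags or stable lines are free of it.

1. Fit slow 2D diffusion plus fast 3D diffusion, multiplied by a photophysics term, which remains appropriate for the microsecond decay. Start here for similar membrane proteins too.

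   G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

   Here N is the apparent particle number, f is the fast amplitude fraction, s is the calibrated axial-to-lateral focal ratio, and G∞ is the offset. T is the dark fraction, and τT is its relaxation time, about 5 µs for EGFP.

2. Judge the fit by weighted residuals. A second diffusion term flattens them, whereas an extra blinking exponential leaves strong deviations despite a nearly identical adjusted R².

3. Check the assignment on a few cells by doubling the pinhole from 50 to 100 µm at fixed laser power, which lengthens diffusion times but barely changes blinking times. Then move the focus toward the cytoplasm, where an intracellular source raises f, roughly from 0.2 to 0.4, while the diffusion coefficients stay constant.

4. Report the component as "fast intracellular diffusion" when it passes these checks, without assuming that f measures a receptor pool or trafficking. Treat the 1 ms decay as blinking only if its time stays fixed while the slow time lengthens with the wider pinhole.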